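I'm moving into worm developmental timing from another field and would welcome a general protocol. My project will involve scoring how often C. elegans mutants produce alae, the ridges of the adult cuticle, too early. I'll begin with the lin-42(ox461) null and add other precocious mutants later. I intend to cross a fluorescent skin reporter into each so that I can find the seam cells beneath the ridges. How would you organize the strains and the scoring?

Keep an unmarked version of every mutant, and treat it as your reference. Simply crossing in a reporter and scoring can remove the defect you want to measure.

In lin-42(ox461), essentially all unmarked animals have alae at the third larval molt. With the usual seam marker, scm::gfp (wIs51), almost none do, and with mlt-10::gfp (mgIs49), only about a quarter do. Score this null unmarked, or use elt-5::his-24::mCherry (gaIs233), which leaves its frequency unchanged.

Those effects aren't established for your later mutants, but similar interference would make a severe mutant look mild. Put each new pairing of mutant and reporter through these steps, even when the reporter is gaIs233.

1. Recover marked and unmarked homozygous mutant lines from the same cross, so their backgrounds are similar.
2. Hatch both onto OP50 bacteria at low density and grow them side by side at 20°C. Never let the food run out, since starvation can suppress early alae too.
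3. Pick at least 20 of each at the third molt. For lin-42 nulls, judge the stage by the invaginating vulva instead of hours since hatching.
4. Examine the cuticle by differential interference contrast, which shows ridges without fluorescence. Record each animal's alae as absent, partial or complete.
5. For each line, divide the number with any alae by the number scored, and do the same for complete alae.
6. If both fractions agree between lines, you have excluded large suppression and can use that marker. If they differ, repeat with another marker or score the unmarked line.

Don't substitute a seam cell count, because the null has the normal 16 or so per side even with wIs51. A marked wild type won't serve either, having no early alae to lose.

Start now with the unmarked or gaIs233 null, and confirm any apparent suppressor gene in animals free of reporters.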